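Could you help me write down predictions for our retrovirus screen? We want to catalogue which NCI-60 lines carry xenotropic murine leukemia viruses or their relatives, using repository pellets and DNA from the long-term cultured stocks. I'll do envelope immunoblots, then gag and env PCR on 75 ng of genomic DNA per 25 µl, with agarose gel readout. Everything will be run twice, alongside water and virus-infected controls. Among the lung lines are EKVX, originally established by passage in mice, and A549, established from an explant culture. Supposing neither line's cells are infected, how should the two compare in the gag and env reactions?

The difference to consider, besides infection, is that EKVX once grew among mouse cells. Mouse genomes carry dozens of endogenous MLV-related proviruses that gag and env primers can amplify, and your water control would not reveal mouse DNA within a sample. Since 75 ng represents roughly ten thousand cells, even about one mouse cell in that number could give a band.

That would matter greatly for a fresh xenograft or an early culture, but you are testing long-established stocks. Ordinary mouse stroma stops dividing and is outgrown, and free DNA is washed away. As a rough illustration, twenty doublings of the human cells dilute a non-dividing contaminant a millionfold, already below one cell per reaction. Persistence would require an immortalised mouse population keeping pace with the tumour cells, which is possible but unlikely in such a well-characterised line. The lasting legacy of mouse passage is more plausibly infection of the human cells, which your supposition excludes.

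Human endogenous retroviruses are too divergent to amplify with properly specific MLV primers. Trace mouse DNA in reagents is also possible, but it would not favour EKVX and should tend to appear in your water controls.

I would predict that both lines are negative for gag and env, with no bands of the expected size and no difference between them. Their envelope blots should also be negative, with the infected controls positive and the water blank. If EKVX does give reproducible bands, infection is the leading explanation, particularly with a positive blot. A mouse IAP or mitochondrial PCR and sequencing of the product would then confirm that reading.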